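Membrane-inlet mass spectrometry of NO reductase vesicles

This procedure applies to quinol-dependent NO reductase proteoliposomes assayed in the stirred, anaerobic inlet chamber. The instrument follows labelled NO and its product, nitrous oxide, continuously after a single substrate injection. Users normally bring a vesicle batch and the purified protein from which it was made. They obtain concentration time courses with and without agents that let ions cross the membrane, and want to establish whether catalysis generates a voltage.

1. Run the protein in detergent first, with solvent, each ionophore and their combination at working concentrations. No gradient forms here, so any slowing is a direct effect. Valinomycin can remove roughly a third of the activity, although that estimate rests on a single enzyme.

2. Divide each rate by the solvent rate, and choose a protonophore that scores close to 1. This choice matters most, because inhibition can cancel the stimulation you are seeking, whichever detector you use.

3. Record fresh vesicles with solvent and, separately, with that protonophore alone, for example 10 µM CCCP. Avoid the familiar sequence of valinomycin followed by protonophore, since any inhibition persists through the second addition.

4. Follow the NO signal to exhaustion and extract both rates at the same concentration, usually 5–10 µM. Above about 20 µM, substrate inhibition can affect the uncoupled run more and shrink the difference.

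5. Divide the uncoupled rate by the coupled rate, then repeat with another donor system, because donors can create gradients themselves. A reproducible ratio around 2 supports charge transfer. If it stays near 1, measure the potential directly, since the limiting step may be insensitive to gradients.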